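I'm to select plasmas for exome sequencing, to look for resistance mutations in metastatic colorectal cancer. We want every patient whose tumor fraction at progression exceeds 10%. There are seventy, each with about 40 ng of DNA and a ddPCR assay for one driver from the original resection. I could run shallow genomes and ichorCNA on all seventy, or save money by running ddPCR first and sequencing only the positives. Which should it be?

The cheaper route puts a single-marker gate in front of a question about total amount. Such a gate works only while marker and total travel together. When they part, the rejected samples are never examined again, so the error leaves no trace.

My gate would be one mutation from an old resection. Plasma can be negative for a confirmed driver and still be rich in tumor signal, however sensitive the assay. Clonal evolution is one possible reason, though it is no better established than assay failure. If it does contribute, I would be losing the very tumors that have changed most. Either way, I could exclude eligible patients.

Sequencing everyone has its own weak end. In some datasets ichorCNA won't go much below 5%, even with 6× coverage and low-purity initialization. In many it reaches zero, including in samples with detectable variants. I can't tell in advance how much room there is beneath our 10% cutoff.

I'll sequence all seventy, and add healthy plasmas that aren't in the reference panel and patient plasmas already shown to be low by multi-variant sequencing. Those will give me our floor. Provided that 10% lies clearly above it, every sample over the cutoff is a candidate, whatever ddPCR might say. Before paying for an exome on a driver-negative candidate, I'll look for shared gains and losses in the resection and in any neighboring draw.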